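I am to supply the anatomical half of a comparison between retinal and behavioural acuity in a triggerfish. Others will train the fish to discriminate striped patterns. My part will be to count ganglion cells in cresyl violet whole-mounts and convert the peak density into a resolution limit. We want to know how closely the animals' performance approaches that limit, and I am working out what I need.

Our conclusion rests on the gap between two numbers, and mine falls whenever I miss cells. Acuity goes as the square root of peak density, so seeing only half the cells makes my limit about 30% too low. That could erase a real gap or make the fish seem to outperform their retinas.

In the Picasso triggerfish, vitreous can be hardest to remove along the central meridian, where the streak runs, and mounts with remnants can have areas too faint to count. That is reason enough to inspect ours. I can't recover the shortfall from the counts, and neither a normal periphery nor agreement with behaviour would validate the peak.

Before counting, I'll sketch any remnants and compare staining along the meridian and at the expected peak with the periphery. Faint areas go down as missing. I'll budget spare retinas so that I can first try replacing a faint mount with one cleared more thoroughly, then inspect that one too. On acceptable mounts I'll resample the peak at half the grid size and count crowded cells carefully.

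I'll hand over an anatomical limit only from retinas evenly stained across the streak and peak.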